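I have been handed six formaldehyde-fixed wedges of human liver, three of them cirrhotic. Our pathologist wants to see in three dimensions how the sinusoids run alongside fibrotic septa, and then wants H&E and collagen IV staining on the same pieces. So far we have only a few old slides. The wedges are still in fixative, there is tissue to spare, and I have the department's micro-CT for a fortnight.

I shouldn't embed everything yet. Unstained tissue in wax can show cellular detail, but laboratories get mixed results and liver can be stubborn. I'll pilot a narrow paraffin core with a long scan, drift correction and phase retrieval, then check it against its own stained sections. If I can follow sinusoids, I'll stay with wax.

Otherwise I'll freeze-dry, because air roughly triples the density step at protein boundaries. I'll acidify the fixed pieces with acetic acid, wash in phosphate-buffered saline and then ultrapure water, dehydrate in ethanol, snap-freeze, and lyophilise to constant mass in an ethanol-tolerant dryer. No eosin is needed. After scanning them dry, held rigidly in a closed, thin-walled tube, I'll rehydrate, embed, section and stain.

The architecture should largely survive, but only about 30% of the volume may remain, or two-thirds of the length, so I'll measure before and after. Both stains should still work. The evidence for drying is thin, though, so I'll rehearse on spares and process a neighbouring piece conventionally for comparison.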